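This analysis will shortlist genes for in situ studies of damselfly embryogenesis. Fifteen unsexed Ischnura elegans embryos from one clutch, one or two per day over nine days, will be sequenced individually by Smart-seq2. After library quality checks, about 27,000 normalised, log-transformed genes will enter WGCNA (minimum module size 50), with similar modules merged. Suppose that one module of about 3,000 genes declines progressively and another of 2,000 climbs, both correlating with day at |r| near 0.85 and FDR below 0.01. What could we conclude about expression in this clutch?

My first thought is that standard normalisation and WGCNA grew up on comparable tissue samples, with broadly similar RNA content and cell composition. Embryos lack both properties: maternal transcripts decay, zygotic transcription starts and tissues appear. A transcript could therefore lose share while its copies per embryo hold steady, and unrelated genes could cluster simply because they follow age. That limits claims about absolute amounts or shared regulation, but these shifts are still developmental, and they are what I would want for an in situ shortlist.

Could sex be posing as time? Males and females would have to fall largely at opposite ends of the series, and also differ strongly in thousands of genes. Sex should be unrelated to sampling day, and embryonic sex differences are unlikely to be that extensive. I would expect some scatter, particularly in X-linked genes, but hardly two progressive trends of this size.

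Fifteen samples is marginal for WGCNA, so I would not trust exact module boundaries or hub rankings. The broad trends are much sturdier, with day accounting for roughly 70% of the variance in each module's summary profile.

I would conclude that expression in this clutch changes substantially and progressively with development, with about 3,000 genes falling and 2,000 rising in relative abundance. Fading maternal and early programmes and increasing differentiation are plausible explanations, which annotation could support. I would shortlist well-expressed genes with strong module membership and clear individual trends, and let the in situs show where they are expressed.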